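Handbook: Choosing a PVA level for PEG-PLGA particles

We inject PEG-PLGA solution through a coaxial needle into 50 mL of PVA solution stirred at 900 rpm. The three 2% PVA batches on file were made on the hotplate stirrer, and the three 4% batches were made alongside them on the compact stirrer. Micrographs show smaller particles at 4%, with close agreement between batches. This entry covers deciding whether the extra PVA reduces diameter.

1. Withhold the conclusion, because the stirrer changed along with PVA. Two models at identical rpm can give diameters about a third apart, and agreeing replicates share their stirrer's bias.
2. Make three batches of each formulation on the opposite stirrer, keeping vessel, bar and needle fixed. Evidence on this bias is thin, so ours must be measured.
3. Fit log(mean diameter) = PVA + stirrer + interaction, with batches as replicates, to separate the causes.
4. Credit PVA if its effect appears within each stirrer. Report unequal effects separately, since pooling hides them.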